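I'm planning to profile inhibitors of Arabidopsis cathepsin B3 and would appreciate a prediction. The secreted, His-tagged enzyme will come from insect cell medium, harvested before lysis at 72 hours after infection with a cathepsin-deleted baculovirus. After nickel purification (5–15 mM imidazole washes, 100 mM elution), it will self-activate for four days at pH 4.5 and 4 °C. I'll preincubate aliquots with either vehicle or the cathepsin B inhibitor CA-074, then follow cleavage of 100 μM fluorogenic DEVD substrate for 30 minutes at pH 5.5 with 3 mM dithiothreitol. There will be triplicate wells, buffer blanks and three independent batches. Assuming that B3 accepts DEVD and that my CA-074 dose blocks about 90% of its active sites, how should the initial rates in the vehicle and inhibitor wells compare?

Your two sets of wells share the same enzyme batch, activation history and substrate, so incomplete activation or losses over the four days should scale both rates equally. What would not cancel is DEVD cleavage by something that CA-074 leaves untouched, because that adds the same amount to both rates and compresses the ratio. If a contaminant supplied 10% of the vehicle activity, you would see 19% remaining, and it would need to supply nearly half to reduce the difference to twofold.

An insect caspase is the obvious candidate, but little should reach your assay in working order. Caspases are cytosolic, you are harvesting medium before lysis, and standard baculovirus vectors encode the caspase inhibitor P35. Any escaped enzyme would then have to survive nickel purification and four days at pH 4.5, and work well below its preferred pH. Your washes are mild, but the main acid-active protease of concern, viral cathepsin, has been deleted. A trace of host cathepsin B could be inhibited along with B3, though it is unlikely to rival an overexpressed, affinity-enriched enzyme.

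The other possible difference is that inhibition could relax when you dilute the preincubated enzyme into 100 µM substrate. CA-074 modifies the catalytic cysteine irreversibly, however, so substrate cannot displace it, and 3 mM dithiothreitol will not restore the enzyme. Remaining free inhibitor may block a little more during the read, which is a reason to use the early, linear slopes.

You should therefore expect the blank-subtracted initial rate with CA-074 to be about 10% of the vehicle rate, a roughly tenfold difference. The unblocked enzyme turns over normally, so this ratio does not depend on whether the substrate is saturating. Absolute rates may differ among your three batches, but the fractional inhibition should be similar.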